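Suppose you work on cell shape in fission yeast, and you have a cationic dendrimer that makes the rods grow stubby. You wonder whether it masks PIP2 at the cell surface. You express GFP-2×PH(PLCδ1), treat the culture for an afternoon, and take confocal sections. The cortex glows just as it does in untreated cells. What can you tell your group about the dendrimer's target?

That glow arises because two linked PH domains grip PIP2 tightly. Your dendrimer has to compete with them, and when the lipid is plentiful, it may deprive the cell's own proteins without dislodging the reporter. So you cannot yet rule PIP2 out.

The remedy is to remove some PIP2 first, and the amount matters most. Mammalian PI3K p110α converts it to PIP3. In budding yeast, the myristoylated enzyme partly reduces labeling, which suits imaging. The soluble enzyme is harmless alone, which suits growth tests. The CAAX-anchored enzyme removes so much that little remains to measure.

In that species, you would grow cells in raffinose and induce with 2% galactose for five hours. In fission yeast, choose a suitable regulated promoter and adjust expression until the myristoylated enzyme alone gives intermediate labeling.

Now prepare four cultures: active and kinase-dead enzyme, each with and without dendrimer. Use a pilot to set sample sizes, counting over 100 cells per culture in at least three experiments. Within each strain, subtract the treated percentage of labeled cells from the untreated percentage. A sequestering compound should produce the bigger difference with active enzyme. Count cortical spots separately, because they can reflect general membrane reorganization.

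Next, leave out the reporter. Spot serial dilutions on inducing and repressing plates containing a tolerated dose, and compare strains within each medium. Soluble p110α should increase sensitivity relative to kinase-dead enzyme, as should extra phospholipase C relative to empty vector. Calcofluor white should show no such pattern, which argues against wall stress.

Remember that the evidence comes from neomycin in budding yeast, and competition with the probe is an inference. Your controls must show whether the approach transfers. Finally, measure total PIP2, since hidden lipid and lost lipid can look alike in all these assays.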